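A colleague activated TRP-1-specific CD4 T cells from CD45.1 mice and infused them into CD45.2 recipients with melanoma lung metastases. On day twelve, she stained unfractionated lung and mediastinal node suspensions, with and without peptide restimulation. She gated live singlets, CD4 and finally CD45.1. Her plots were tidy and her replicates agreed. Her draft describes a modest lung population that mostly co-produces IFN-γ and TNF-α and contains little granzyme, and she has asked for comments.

Activated tumour-specific donors can yield a large CD4-negative population in tumour-bearing lung within a week. These cells carry more granzyme, kill better and co-produce cytokines less often than their CD4-positive counterparts. Her gate could therefore have shaped all three conclusions, equally in every replicate. Widening it to include dim events would still miss the negative cells.

The essential repair is to define donors by CD45.1 first.

1. Retrieve the input purity and CD4 staining, and continue to avoid CD4 enrichment at harvest.
2. Gate live singlets directly on CD45.1, setting the boundary with tumour-bearing mice given no cells.
3. Split donors by CD4. Obtain the negative fraction, f, for each tissue from unstimulated tubes, since restimulation can lower CD4. It may well be higher in lung than in node.
4. Report counts, granzymes and peptide-induced cytokines for all donors and both subsets. Total donors equal the CD4-positive count divided by (1 − f). Each overall frequency is (1 − f) × the CD4-positive frequency + f × the CD4-negative frequency.
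5. Confirm that the negative cells express TCRβ, respond to TRP-1 peptide and lack CD8, B-cell, NK, myeloid and erythroid markers. Stain CD4 after permeabilisation to check for internalisation.
6. To assess killing, sort both subsets. Culture each with an equal mixture of differently labelled MHC-II-positive targets bearing cognate or irrelevant peptide, starting at ten effectors per target for 16 hours. Percent killing is 100 × (1 − R/R₀), where R and R₀ are the surviving cognate-to-irrelevant ratios with and without effectors.

If she cannot regate, the draft must say that it describes only CD4-positive donors. The supporting evidence is narrow, so her own f should decide how much changes. Claiming conversion would require stringently sorted input to exclude outgrowth, and finding the subset would not show that tumour control depends on it.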